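After three days in carboplatin, sensitive and resistant cancer cells can leave equally dark protein stains in their wells. After five days, they may differ clearly. The drug probably kills so slowly that the earlier stain counts doomed cells together with those that will survive.

Certain α-synuclein variants also keep their distinction hidden. Incubated on lipid vesicles without shaking, they give less fluorescence with a fibril dye than the normal protein at four days, but far more at seventeen. The reason for the lag is unknown.

No common mechanism is implied. Each measurement simply misleads if it ends before the slow process has unfolded.

**Exercise**

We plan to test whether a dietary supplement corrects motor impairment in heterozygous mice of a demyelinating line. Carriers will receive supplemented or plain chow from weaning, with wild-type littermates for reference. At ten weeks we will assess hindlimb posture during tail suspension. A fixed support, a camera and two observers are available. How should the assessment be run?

**Solution**

Success will be claimed from the absence of a sign, in subjects that show it only weakly. Such absence means little until slow cases have had time to declare themselves. An impaired carrier with its legs still apart is like the doomed cell that still stains, or the variant that is still dim. Under the customary 10–30 seconds, both diet groups would look healthy, and a useless supplement would be indistinguishable from a cure.

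These mice can hold a normal posture for the first minute or two and lose it only gradually, whereas most wild types keep it for six. Seek approval for a single uninterrupted six-minute suspension, halted for distress, and film with the abdomen visible. On coded films, measure the angle between the hindlimbs at 1–2 and 4–5 minutes. Confirm that plain-chow carriers are narrower than wild types in the later window, then ask whether the supplement widens that angle.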